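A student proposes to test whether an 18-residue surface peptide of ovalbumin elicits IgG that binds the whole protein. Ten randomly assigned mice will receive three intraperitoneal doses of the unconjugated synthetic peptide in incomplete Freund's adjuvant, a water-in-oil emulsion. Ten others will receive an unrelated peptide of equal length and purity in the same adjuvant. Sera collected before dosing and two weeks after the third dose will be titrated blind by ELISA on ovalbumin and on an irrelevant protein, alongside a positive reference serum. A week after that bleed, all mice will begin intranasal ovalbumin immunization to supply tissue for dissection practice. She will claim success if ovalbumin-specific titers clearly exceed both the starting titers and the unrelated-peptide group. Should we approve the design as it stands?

I need to see whether anything besides the peptide could produce her success result, or whether the design could miss what she is asking. The intranasal ovalbumin catches my eye, because it could raise ovalbumin antibodies in both groups. But it starts a week after the final test bleed, and it cannot affect serum already collected. That concern goes.

Next I wonder about the missing carrier. An IgG response generally needs T cell help, and a short peptide may lack a suitable helper epitope for the mouse strain. Yet eighteen residues is enough to hold both a class II epitope and an antibody site, and repeated dosing in incomplete Freund's adjuvant is a reasonable way to present it. Failure is possible, but it would answer her question about this peptide under this regimen. Adding a carrier would test a different immunogen.

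Could adjuvant inflammation or sticky sera mimic success? The unrelated-peptide mice get the same emulsion, the starting sera reveal existing reactivity, and the irrelevant protein exposes indiscriminate binding. With no carrier or linker, there are no antibodies against either to confuse the assay. Random assignment and blind titration cover the obvious biases, while the reference serum distinguishes a failed ELISA from unresponsive mice.

The remaining doubt is the state of the antigen. I know that proteins can partly unfold on plastic, so antibodies against a peptide may bind coated ovalbumin better than folded ovalbumin in solution. That would matter if she were claiming recognition of the native conformation or some protective function. Her stated claim is IgG binding to the whole protein, judged by specific ELISA titers, and the assay measures that. Ten mice per group should also be adequate for the clear difference she requires, even with some variation in response.

I cannot predict whether the peptide will work, but I am fairly confident that the comparison will be interpretable. None of these objections undermines the question she has posed, so I would approve the design as it stands.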